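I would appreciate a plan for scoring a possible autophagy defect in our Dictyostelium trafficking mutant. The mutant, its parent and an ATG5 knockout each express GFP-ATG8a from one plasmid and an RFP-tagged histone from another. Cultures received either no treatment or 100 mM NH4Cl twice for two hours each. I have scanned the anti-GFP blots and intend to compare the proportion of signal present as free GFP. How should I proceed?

Your RFP is on a separate protein, so GFP is the only fluorophore attached to ATG8a. Free GFP can be misleading when RFP and GFP are fused in tandem, because cleavage may leave them together near 54 kDa and produce nothing at 27 kDa. Your reporter cannot yield that pair, and free GFP is the correct readout.

1. Locate intact GFP-ATG8a at roughly 41 kDa, adjusting for your linker, and free GFP near 27 kDa.
2. Measure both bands on an unsaturated exposure and subtract local background.
3. Calculate free GFP / (free GFP + GFP-ATG8a) for every lane.
4. Confirm that the treated parent scores clearly above the treated ATG5 knockout. The untreated lanes show how much product accumulates when NH4Cl slows digestion.
5. Compare the mutant with its identically treated parent across independent cultures.

A consistently lower fraction in the mutant supports impaired autophagic degradation. Report it as a relative measure of cleavage, since it does not tell you how much protein is degraded per hour.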